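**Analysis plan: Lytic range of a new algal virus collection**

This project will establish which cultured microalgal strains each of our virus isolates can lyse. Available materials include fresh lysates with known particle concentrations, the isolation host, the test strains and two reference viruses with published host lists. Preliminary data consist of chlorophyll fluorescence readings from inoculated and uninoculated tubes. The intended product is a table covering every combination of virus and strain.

Every combination will be scored both in soft agarose and in liquid, with the outcomes kept separate. Tubes alone can overlook a substantial share of lysis on less susceptible strains, while plates occasionally miss lysis that tubes detect. Both assays will share lysates, starter cultures, illumination and temperature.

Three endpoints will be reported.

- **Plate lysis** will be graded strong, small or turbid, or absent, seven days after duplicate 3 µl spots are applied to exponential-phase cells in 0.15% agarose.
- **Liquid lysis** will be judged from the entire fifteen-day curve of infected divided by control fluorescence, starting from 10^6 cells and 10^7 particles per ml.
- **Virus production** will be calculated as ln(final concentration / initial concentration). Increases will be verified by titration on the isolation host against a cell-free control.

Discordant combinations will be repeated across serial dilutions, with discrete plaques at high dilution indicating propagation. Persistent discordance will be classed as assay-dependent, and double negatives as no detected lysis. Reference viruses will be retested concurrently, because their published patterns may no longer hold.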